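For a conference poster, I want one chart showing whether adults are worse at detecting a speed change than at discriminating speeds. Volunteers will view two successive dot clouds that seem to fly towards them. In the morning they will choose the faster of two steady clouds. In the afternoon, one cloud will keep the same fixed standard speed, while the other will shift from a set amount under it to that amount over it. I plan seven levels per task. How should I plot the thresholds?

Most people would first draw one bar for the steady speed difference and another for the size of the shift. Your shift, however, covers twice the distance between the two clouds' speeds, so its bar would stand about 1.4 to 2 times taller even for an equally sensitive volunteer. With adults and upward looming shifts, that plot shows a clear deficit, and the evidence disappears once the difference between clouds is plotted.

Relabel your seven afternoon levels as last speed minus standard, and call that d. Label the morning levels as test speed minus standard, and call that Δ. Fit each volunteer's two accuracy curves, find the 75% points, and put those in the main chart. Print d/Δ and its confidence interval above them. Add an inset, clearly marked, showing the complete shift of 2d.

Bars of equal height indicate equal sensitivity only if volunteers compare the clouds' first or last speeds, as they presumably will with looming motion and a fixed standard. Put "change is harder" in your headline only if the whole interval clears 1.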